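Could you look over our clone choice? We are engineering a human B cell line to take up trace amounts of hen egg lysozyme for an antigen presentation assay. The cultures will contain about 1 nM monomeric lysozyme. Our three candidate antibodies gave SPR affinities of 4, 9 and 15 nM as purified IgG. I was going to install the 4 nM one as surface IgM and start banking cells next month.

Put all three into your line before banking. Affinities this close may reorder as membrane receptors, even for monomeric lysozyme at matched expression. The precedent is slim, but checking is straightforward.

Use a Fab stain to select equal receptor levels. Titrate singly biotinylated lysozyme from below 1 nM to saturation, keeping washes quick and identical. After subtracting background, divide the 1 nM signal by the plateau. Separately, add excess unlabeled lysozyme to loaded cells and measure the signal's half-life. Bank the clone with the highest fraction occupied, backed by good retention, even if SPR placed it last.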